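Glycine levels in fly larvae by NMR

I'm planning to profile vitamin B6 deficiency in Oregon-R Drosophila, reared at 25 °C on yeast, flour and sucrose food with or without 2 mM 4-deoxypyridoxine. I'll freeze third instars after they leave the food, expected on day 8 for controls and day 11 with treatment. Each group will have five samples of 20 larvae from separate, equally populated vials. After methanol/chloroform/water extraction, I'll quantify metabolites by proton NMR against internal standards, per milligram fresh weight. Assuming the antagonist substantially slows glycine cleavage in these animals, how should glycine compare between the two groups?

4-Deoxypyridoxine is phosphorylated in cells and interferes with the supply and use of pyridoxal 5′-phosphate. Glycine decarboxylase, the first enzyme of the mitochondrial glycine cleavage system, needs this cofactor. Cleavage is a major route of glycine disposal, so when it slows while glycine keeps arriving from food and protein turnover, the free pool grows. Glycine partitions into the aqueous phase of your extraction and gives a singlet near 3.55 ppm that can be quantified against the standard.

The treated larvae will be three days older, which might seem to confound the comparison. However, both groups are collected as wandering third instars, so they are matched for developmental stage, which matters more here than calendar age. Expressing results per milligram also allows for differences in body size. Any remaining differences in staging or water content should be small beside a substantial block in disposal.

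Glycine per milligram fresh weight should therefore be higher in the treated larvae than in the controls, with the size of the rise depending on how much cleavage activity remains.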